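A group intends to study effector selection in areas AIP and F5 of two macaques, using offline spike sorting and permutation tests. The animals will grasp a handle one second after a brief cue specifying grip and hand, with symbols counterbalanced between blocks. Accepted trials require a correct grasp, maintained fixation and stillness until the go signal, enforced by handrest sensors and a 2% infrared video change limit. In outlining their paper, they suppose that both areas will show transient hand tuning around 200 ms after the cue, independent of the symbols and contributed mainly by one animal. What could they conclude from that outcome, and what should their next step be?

Counterbalancing does useful work here. If tuning follows the instructed hand when the symbols change, a preference for a particular image is a poor explanation. The grasp itself comes much too late to cause a response at 200 ms, and sorting errors would not readily create a brief, hand-specific signal in both areas.

I am less comfortable treating all accepted trials as equally still. A handrest sensor establishes that the hand stayed down, and the video limit establishes that the image changed by less than 2%. A monkey could tense the cued arm, press on the rest or twitch a finger while satisfying both. That response would follow the meaning of the cue, so it would survive counterbalancing. Since AIP and F5 carry signals related to hand movement, it could also produce tuning in both, which a permutation test would correctly detect without identifying its source.

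The unequal contribution of the animals makes this risk more pressing. One may habitually brace the instructed hand while the other waits passively. They could also differ in planning strategy or electrode placement, and two animals cannot tell you which pattern is typical. The outcome would therefore support early activity associated with the instructed hand, chiefly in one monkey, but would not yet establish effector selection.

The next step is to measure what happens within accepted trials. Retain the continuous video and sensor signals, add surface EMG from both arms in some recording sessions to catch contraction without displacement, and compare left and right instructions over the first few hundred milliseconds, separately for each animal. If hand-specific muscle activity or movement accompanies the tuning, and the tuning fades in equally sized samples of quiet trials, report it as possibly movement-related and do not rest the selection claim on it. If the tuning persists when both arms are measurably quiet, selection becomes the better reading, stated for the animal that shows it.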